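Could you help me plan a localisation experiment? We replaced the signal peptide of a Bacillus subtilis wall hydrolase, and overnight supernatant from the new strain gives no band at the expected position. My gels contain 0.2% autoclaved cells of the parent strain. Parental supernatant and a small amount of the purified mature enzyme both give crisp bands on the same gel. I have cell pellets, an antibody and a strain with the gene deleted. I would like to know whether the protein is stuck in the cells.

Keep your present gels. A blank lane makes me question the substrate when the enzyme being sought has never cleared normal walls. Such an enzyme may cut too little to release a heavily cross-linked network, and cells of a less cross-linked derivative can help. Your purified enzyme and parental supernatant both clear this very gel, so the substrate works for your protein. What you need is an ordinary fractionation.

1. Grow the parent, the new strain and the deletion strain together, and harvest them at the same growth stage. Record culture densities so that you can load equivalent amounts.

2. Centrifuge, filter the supernatants, and prepare extracts from the washed pellets. Concentrate part of each supernatant in case secretion is merely reduced.

3. Run all fractions on your usual parental-cell gel. Add a dilution series of purified enzyme to show how little you can detect. The deletion strain will reveal any other hydrolase migrating at that position.

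4. Renature under the conditions that already work for your controls, keeping the time identical across gels. Stain with 1% methylene blue in 0.01% potassium hydroxide, then rinse in water.

5. Immunoblot a duplicate set from an ordinary gel, since a zymogram shows only protein that regains activity. Probe for a cytoplasmic marker too, so that lysis is not mistaken for secretion.

6. Read the blot and zymogram together. Protein found only in the pellet suggests retention, and a slightly larger form would fit an uncleaved signal peptide. No protein in either fraction points towards poor expression or degradation. Plenty of protein in the supernatant without clearing suggests an inactive or wrongly processed product, so recheck the construct.

7. Repeat with independent cultures, and describe any remaining blank as activity below your detection limit.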